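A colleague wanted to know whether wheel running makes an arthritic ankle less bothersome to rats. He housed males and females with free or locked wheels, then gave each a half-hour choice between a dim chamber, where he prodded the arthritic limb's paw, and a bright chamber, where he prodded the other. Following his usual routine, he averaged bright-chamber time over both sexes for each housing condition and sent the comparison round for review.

This comparison assumes that locked-wheel controls of both sexes learned avoidance. Limited evidence in mice suggests females can fail where males succeed, despite similar totals, so check these rats. Subtract each animal's percent time in light in the first five minutes from that in the last five. Within each sex, controls should prefer the dim side yet shift toward the light, judged by the mean, confidence interval and individual changes. Pool only if both do so similarly. Report a failing sex as inconclusive, because exercise had no measurable avoidance to reduce.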